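Seeing yeast grow poorly, you might blame the mutant protein you had supplied. After all, you inactivated the cell's own version with heat. But a mutant that binds its partner weakly can do well once that resident version is actually depleted. Possibly the inactivated protein was monopolising the partner.

In fly wings, hauling a scaffold protein away from cell junctions scatters a partner that mostly stays there in mutants lacking the scaffold. The relocated protein may pull other molecules with it. The mechanisms are unproven, but both cases separate putting a protein out of action from not having it.

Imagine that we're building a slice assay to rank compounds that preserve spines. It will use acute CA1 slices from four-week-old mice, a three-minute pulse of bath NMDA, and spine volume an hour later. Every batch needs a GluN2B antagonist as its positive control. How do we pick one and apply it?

Like the yeast protein and the scaffold, an antagonised receptor hasn't left the cell, and may still be doing something. The analogy can't tell us what. For that we need a fact about GluN2B: with agonist bound, it drives shrinkage through its tail, even when no ions pass. A control chosen for reducing current could thus protect nothing, and we'd discard perfectly good batches.

That excludes the customary allosteric inhibitor, Ro 25-6981, which can halve the current without touching shrinkage. Our control has to keep agonist off GluN2B. So put control slices in the competitive antagonist conantokin-G, at 2 µM, 40 minutes before recording, and leave it on. Expect them to lose only a few percent of spine volume, against about 15% in vehicle.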